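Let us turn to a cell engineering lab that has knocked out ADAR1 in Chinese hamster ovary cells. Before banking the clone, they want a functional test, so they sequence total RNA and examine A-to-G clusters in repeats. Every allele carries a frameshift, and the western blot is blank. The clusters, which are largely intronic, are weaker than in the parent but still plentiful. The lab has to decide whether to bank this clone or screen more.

You might be tempted to throw the clone away. But that assumes a successful knockout has no editing, and nobody has touched ADAR2. It sits in the nucleus, where the introns are, and it can keep something approaching half of clustered repeat editing going. Not every lab sees that much, so you have to find out in your own cells.

How? Knock out ADAR2 in this clone too, and sequence again. Define clusters in the parent, joining like mismatches within 100 nucleotides and asking for five sites. Wherever coverage is good, calculate E, which is G/(A+G), in all three lines. A cluster is real if E falls by at least 85% from parent to double knockout. It is false if E barely moves.

Now, for the real ones, divide E(parent) − E(single) by E(parent) − E(double). That is ADAR1 dependence, and you should compute it separately for introns and untranslated regions. If the leftover editing collapses once ADAR2 is gone, your original knockout worked, and you can bank it.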